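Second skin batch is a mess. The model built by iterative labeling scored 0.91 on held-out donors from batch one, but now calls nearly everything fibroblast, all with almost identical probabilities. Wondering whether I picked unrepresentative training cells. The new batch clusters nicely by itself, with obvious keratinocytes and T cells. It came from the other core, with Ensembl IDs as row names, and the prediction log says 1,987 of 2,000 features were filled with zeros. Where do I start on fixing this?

Start with the gene names. Your model almost certainly expects symbols, so the Ensembl IDs failed to match. With 1,987 of 2,000 features zeroed, every cell looks alike and gets the same call. Nothing here implicates your training cells.

- Map the IDs to symbols using the core's features.tsv or GTF, stripping version suffixes and summing counts for duplicate symbols.
- Normalize as in training, keeping the original feature order and any saved scaling or PCA.
- Predict again, checking that nearly all features match and that KRT14 and CD3D clusters get the right labels.

If many genes remain missing, retrain on shared genes with your existing labels. If matching is good but errors persist, add 10 to 20 labeled cells per new cluster. Make future predictions stop below about 90% feature overlap.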